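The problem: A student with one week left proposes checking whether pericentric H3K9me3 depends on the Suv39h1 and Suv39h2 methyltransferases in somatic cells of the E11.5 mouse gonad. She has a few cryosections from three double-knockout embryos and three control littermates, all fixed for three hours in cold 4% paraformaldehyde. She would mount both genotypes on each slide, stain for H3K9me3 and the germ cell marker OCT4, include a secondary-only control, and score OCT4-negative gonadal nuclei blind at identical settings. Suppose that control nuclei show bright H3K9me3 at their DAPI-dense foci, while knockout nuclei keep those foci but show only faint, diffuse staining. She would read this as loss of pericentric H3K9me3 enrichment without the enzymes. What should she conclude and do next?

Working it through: Let's see whether anything besides enzyme loss could plausibly give her that picture. The first thought is that the chromocenters have fallen apart, leaving nothing for the antibody to highlight. But the knockout nuclei keep their DAPI-dense foci, so the structures are there and have lost their enrichment for the mark.

Could the antibody simply be failing to get in? Compact chromatin can be awkward after fixation, but both genotypes had the same three hours, and the controls stain brightly at exactly those sites. Sharing slides and settings deals with ordinary staining variation. An artifact would have to follow genotype across three embryos each, which seems a stretch, especially with blind scoring.

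Then there is cell identity. Germ cells are reprogramming their chromatin around E11.5, so mixing them in could muddy the comparison. She excludes them with OCT4, though, and the occasional missed germ cell couldn't account for a change throughout the somatic population. Nor does the secondary-only control prove that the primary antibody is specific, but a focal signal that disappears with the relevant enzymes is itself good evidence on that point.

Does the faint remaining stain undermine her reading? I don't think so. It could be background, or H3K9me3 made by other enzymes such as SETDB1, and her claim concerns pericentric enrichment, which leaves room for either. It also fits what I know independently, that the Suv39h enzymes are the main source of this mark at mouse pericentric heterochromatin, and that DAPI-dense foci are a sound guide to those regions in mouse cells. The knockout cannot tell her which of the two enzymes matters more, or when the requirement arose, but she is claiming neither.

So none of these alternatives holds up, and I would be very confident in her interpretation. She should conclude that pericentric H3K9me3 enrichment in E11.5 gonadal somatic cells depends on Suv39h1 and Suv39h2, taken together. She should run the staining as proposed and, given that result, spend the rest of her week finishing the scoring and writing it up, with nothing added.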